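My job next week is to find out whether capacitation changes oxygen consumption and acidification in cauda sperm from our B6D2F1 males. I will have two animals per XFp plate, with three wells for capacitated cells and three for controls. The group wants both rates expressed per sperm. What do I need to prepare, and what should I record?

Each rate comes from a temporary 2 µl chamber under the probe, which captures 1% of an evenly mixed 200 µl well. A dense suspension puts enough sperm there, so coating the plate would be needless work. About 8 × 10⁶ unattached sperm per well give steady rates, capacitated or not. Oxygen drops during a reading and recovers fully before the next.

I'll finish capacitation before loading, use cycles of two minutes mixing, one waiting and three measuring, and average cycles three to six.

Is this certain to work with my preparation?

No. It works for this strain and instrument, but every sample deserves a pilot. Mine will have eight untreated cycles, followed by rotenone and antimycin A at 1 µM each.

I'll count each well afterwards and calculate rate / (sperm per µl × 2 µl). That assumes even dispersion, which is unproven. Unequal settling could mimic a capacitation effect, so I'll inspect the wells before mixing to count.

If raw oxygen recovers every cycle, rates are flat from cycle three and the inhibitors lower respiration, I'll run the comparison unattached.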